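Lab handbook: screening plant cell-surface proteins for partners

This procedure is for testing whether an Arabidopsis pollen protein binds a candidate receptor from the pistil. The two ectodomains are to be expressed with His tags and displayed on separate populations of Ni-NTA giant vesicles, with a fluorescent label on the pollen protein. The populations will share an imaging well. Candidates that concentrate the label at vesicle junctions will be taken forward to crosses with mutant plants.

A protein can concentrate between two membranes that both carry it, with no receptor involved. Class I peptide-MHC and PD-L1 do so on these vesicles, while many other proteins do not, so each pollen protein needs its own test.

1. Image the pollen protein's vesicles alone at screening density, with a lipid dye. The mixed well could hide junctions that need no receptor.
2. Run CD58 alone and CD2 vesicles mixed with CD58 vesicles. These provide negative and positive references.
3. Divide junction intensity by the sum of both vesicles' free-membrane intensities, which sets mere overlap to 1.
4. Record self-binding if the protein exceeds both CD58 alone and the lipid dye. Whether cooperating weak bonds or a misfolded fraction might be responsible, the next steps are the same.
5. Mark receptor vesicles with another dye, so that mixed junctions can be recognized.
6. If there is no self-binding, screen as planned. Otherwise, score only mixed junctions, and advance a candidate to crosses when its enrichment clearly exceeds that with marked, receptor-free vesicles.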